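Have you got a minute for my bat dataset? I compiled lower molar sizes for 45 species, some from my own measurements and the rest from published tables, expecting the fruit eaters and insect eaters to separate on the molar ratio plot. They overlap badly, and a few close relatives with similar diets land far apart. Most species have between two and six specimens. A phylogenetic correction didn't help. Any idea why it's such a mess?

My best bet is that the sources aren't measuring the same thing. Close relatives with similar diets should have similar teeth, and a phylogenetic correction can't repair inconsistent measurements. The quickest check is to colour the plot by source and see whether the odd pairs come from different ones. I'd work through the causes in this order.

1. Definitions may differ, or some entries may be wrong. Authors use trigonid, talonid or maximum width, include or omit the cingulum, and report length alone, outline area or length times width. These don't cancel in ratios, because m3 often has a different shape. Check the odd pairs against the original tables, looking also for swapped columns or upper teeth, then recalculate everything consistently. Length and area can even put the same teeth on opposite sides of the inhibitory cascade line, so plot each separately to see whether that matters in your bats. If you can, remeasure a few species from each major source.

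2. The means may be noisy. On a 1 mm tooth, a 0.05 mm error in both dimensions makes about 10% in area, and rounding to one decimal can do that alone. Add error bars using the pooled variation within your own species. If they span the gaps between relatives, add specimens there, measured under a microscope.

3. The diet categories may be too coarse. Pteropodids and fruit-eating phyllostomids have very different teeth, and many phyllostomids eat both fruit and insects. Plot families separately, give mixed feeders their own group, and treat species lacking m3 separately rather than entering zeros.

4. The overlap may be real. Third molars are reduced in many fruit-eating stenodermatines and in various insect eaters, so different diets can produce similar ratios. This could well remain after the odd pairs are fixed.

If the sources can't be reconciled, use your own measurements for the main analysis and the compilation as a sensitivity check. If the diets still overlap in that cleaner set, report it. To separate them, shearing crest length or crown relief is a better bet than relative molar size.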